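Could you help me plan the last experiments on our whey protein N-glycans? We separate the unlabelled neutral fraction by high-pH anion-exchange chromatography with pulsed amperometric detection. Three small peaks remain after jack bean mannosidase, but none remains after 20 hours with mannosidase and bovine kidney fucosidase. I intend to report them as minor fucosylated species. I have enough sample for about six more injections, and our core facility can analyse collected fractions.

Spend the remaining sample on establishing whether those peaks contain fucose. Your fucosidase may bring along as much as about 0.2% β-N-acetylglucosaminidase. Given 20 hours, that could remove the GlcNAc protecting a mannose arm, after which mannosidase would erase the peak with no fucose involved. Your detector cannot tell you which enzyme acted.

First, use four injections for an undigested control and separate digests with glucosaminidase, mannosidase and fucosidase. Sensitivity to glucosaminidase, together with full or partial mannosidase resistance, points to a GlcNAc cap.

Second, use another injection to collect the three intact peaks. Desalt them promptly and request mass spectra. Fit compositions with 203.08 Da per GlcNAc and 146.06 Da per fucose. Report fucosylation wherever the mass confirms it, even in a capped glycan, and nowhere else.

Third, test the vial, since interference is plausible but undemonstrated. Read its certificate and digest a purchased non-fucosylated, GlcNAc-terminated standard at your substrate amount, dose and duration. Should GlcNAc come off, change to recombinant fucosidase or a shorter incubation that still cleaves a fucosylated standard.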